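A microscopist naturally expects every inhibitory synapse to display gephyrin, the standard scaffold marker. Yet some real synapses have none detectable, especially on cell bodies, and requiring it understates their share. A criterion drawn from typical examples concentrates its mistakes among the atypical ones.

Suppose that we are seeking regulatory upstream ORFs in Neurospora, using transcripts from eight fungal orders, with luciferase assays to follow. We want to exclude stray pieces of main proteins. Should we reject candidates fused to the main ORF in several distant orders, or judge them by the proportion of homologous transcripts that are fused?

The first option makes one expected trait compulsory, and so loses every true case without it. Consistent separation stands in for gephyrin, and regulators with fused splice variants for the unmarked synapses. The survivors would make regulators seem more uniformly separate than they are.

In flowering plants, an authentic regulator can be fused in around a quarter of transcripts across distant lineages. Whether fungal regulators behave likewise must be checked, so take the second option and calibrate it. Compute fused / (fused + separate) from at least ten transcripts, beginning with known fungal regulators. Adopt the plant cutoff of 0.3 only if it retains them. Candidates slightly below the chosen value remain open questions and should go on to the luciferase assay.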